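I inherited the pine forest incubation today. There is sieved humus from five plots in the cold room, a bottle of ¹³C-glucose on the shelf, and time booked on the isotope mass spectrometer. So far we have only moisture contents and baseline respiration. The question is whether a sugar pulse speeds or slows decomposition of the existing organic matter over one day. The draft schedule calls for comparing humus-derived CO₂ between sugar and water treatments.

Humus-derived CO₂ arises when microbes respire humus carbon, so it reflects their choice of fuel as well as how much they break down. Given sugar, they may switch fuel yet attack humus for nitrogen. I could see native respiration dip while gross nitrogen mineralisation increases severalfold, and wrongly call that slower decomposition.

I therefore need both fluxes. Following ammonium concentration won't do, because uptake conceals production. I need ¹⁵N pool dilution, in which newly released ammonium dilutes a label.

I'll use water and 20, 200 and 1,300 mg glucose per kg. Each plot and treatment gets a gas jar and three extraction jars, all equally moist. I'll read CO₂ and ¹³C at 4 and 24 hours. With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

The extraction jars get matching treatments plus thoroughly mixed ¹⁵NH₄Cl at 99 atom%, limited to about 3 mg N per kg so that I don't blunt nitrogen demand. At 0, 4 and 24 hours, I'll shake 10 g from one set in 50 mL of 1 M KCl for an hour and filter it. About three days of diffusion with MgO will collect the ammonium on acid traps for analysis.

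From ammonium-N per soil mass, M, and ¹⁵N atom% excess, E, the gross rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). For unchanged M, it becomes (M/t) × ln(E₀/Eₜ). This assumes steady rates and no recycled label, so I'll compare the two intervals. First I'll try the highest dose and shorten the timing if ammonium runs low.

I'll subtract controls from each flux separately. Agreement strengthens the verdict, whereas less CO₂ with more mineralisation gets reported as decoupling. Even then, microbial turnover or selective use of nitrogen-rich compounds could explain the ammonium. Evidence for this pattern is narrow, and nitrogen-rich plots may not show it, so I'll examine each plot.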